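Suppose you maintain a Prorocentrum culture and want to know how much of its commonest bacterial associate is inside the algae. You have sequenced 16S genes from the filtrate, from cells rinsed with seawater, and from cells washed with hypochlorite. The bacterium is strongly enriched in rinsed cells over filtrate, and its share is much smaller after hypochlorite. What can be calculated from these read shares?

Let I and E be the taxon's internal and attached 16S copies, and let T be all bacterial copies in rinsed material. Ignoring amplification bias, its rinsed share is R = (I + E)/T.

Let bleach spare fractions a of internal copies and b of attached copies, leaving U bacterial copies overall. The bleached share is B = (aI + bE)/U. Therefore:

B/R = [(aI + bE)/(I + E)] × (T/U).

Reading this as the internal proportion assumes a = 1, b = 0, and T = U. You have established none of these.

The ratio can be small because I is zero, because bleach damages internal DNA and lowers a, or because an internally replicating bacterium has an extracellular stage that makes E large. Thus an endosymbiont's share can sink from about a third to below 5%. Replicates contain the same unknowns. Evidence is sparse, and a reduced a is only a proposal, so no correction is available.

Report R and B with the words "closely associated, location unresolved." Then test whether I exceeds zero by taxon-specific fluorescence in situ hybridization, including an antisense control and orthogonal confocal views of many cells.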